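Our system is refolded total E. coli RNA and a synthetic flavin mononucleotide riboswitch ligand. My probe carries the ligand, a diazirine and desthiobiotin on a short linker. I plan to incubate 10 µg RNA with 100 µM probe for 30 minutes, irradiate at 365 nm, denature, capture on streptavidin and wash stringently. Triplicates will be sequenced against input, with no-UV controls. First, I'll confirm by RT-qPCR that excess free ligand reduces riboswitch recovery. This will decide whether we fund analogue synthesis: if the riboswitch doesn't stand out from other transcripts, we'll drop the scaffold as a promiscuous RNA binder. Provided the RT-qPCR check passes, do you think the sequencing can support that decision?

The design handles several familiar problems. Input normalisation accounts for transcript abundance, while denaturation and no-UV controls address non-covalent carry-over. Refolding might leave the riboswitch inactive, or the linker might block binding, but a passing competition check would show that some functional target is being captured.

The harder question is whether a selective ligand would necessarily make the riboswitch stand out. At 100 µM, a site with nanomolar or low micromolar affinity is saturated, so its signal cannot rise further, whereas weak association and incidental labelling keep increasing with concentration. Ten micrograms of RNA contains about 30 nmol of nucleotides, only a minute fraction of them in the riboswitch, so background has ample opportunity to accumulate.

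Capture also reports crosslinking rather than affinity. A fully occupied pocket may label inefficiently if the diazirine faces solvent, while a long transcript can be recovered through a single incidental adduct anywhere along it. Some of those adducts may owe more to the diazirine and linker than to the scaffold. They require UV and survive washing, so neither the input nor the no-UV control removes them.

Passing the RT-qPCR check does not resolve this. It shows that riboswitch capture is competable, but says nothing about whether capture of the other transcripts is. A selective scaffold could pass and still leave its target in the middle of the enrichment ranking, causing you to abandon it wrongly.

As designed, the sequencing cannot support dropping the scaffold. I would add triplicate libraries with excess free ligand and judge selectivity by loss of capture on competition, using a spike-in for normalisation so that widespread competition remains visible. Run both arms at the lowest probe concentration that gives clear, competable riboswitch recovery by RT-qPCR, and call the scaffold promiscuous only if many unrelated transcripts are also competed.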